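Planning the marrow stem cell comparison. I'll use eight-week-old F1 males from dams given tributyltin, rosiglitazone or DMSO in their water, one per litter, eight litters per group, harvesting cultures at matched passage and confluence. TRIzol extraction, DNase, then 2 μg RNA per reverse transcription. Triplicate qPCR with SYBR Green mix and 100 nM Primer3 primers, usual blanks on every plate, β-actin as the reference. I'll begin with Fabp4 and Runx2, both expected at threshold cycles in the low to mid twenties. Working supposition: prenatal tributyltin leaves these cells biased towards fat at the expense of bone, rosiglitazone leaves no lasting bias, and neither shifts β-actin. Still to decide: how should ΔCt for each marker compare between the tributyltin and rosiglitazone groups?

Let's imagine we got the wrong answer despite clean blanks, and work backwards. SYBR Green reports any double-stranded DNA, so an off-target product that forms only with cDNA would escape those blanks. To hide a twofold difference, though, it would have to rival or exceed the real product. With targets crossing in the low to mid twenties, primers at only 100 nM and DNase-treated RNA, that is unlikely. Dimers generally emerge in the thirties, and a product ten cycles behind contributes roughly 0.1%. A melt curve and a product size check cover the remaining doubt.

Going further back, we could have harvested different cell mixtures, since marrow cultures can retain macrophages that express Fabp4. That would require a consistent treatment difference in carryover across litters. With passage and confluence matched, we have no particular reason to expect one large enough to overturn the comparison.

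So we define ΔCt as target Ct minus β-actin Ct, where more transcript gives a smaller value. Under our supposition, the tributyltin group should have a lower Fabp4 ΔCt and a higher Runx2 ΔCt than the rosiglitazone group, which should resemble DMSO. Each twofold expression difference corresponds to about one cycle.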